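Photocrosslinking probes are meant to reveal which RNAs a small molecule binds, by fastening it to them under light. A built-in purification tag can drag down so much unrelated RNA that the real target disappears, probably because the tag or its linker has some affinity for RNA itself.

Fluorescent fusions are meant to show proteins at work. In fission yeast, however, tagging the wall enzyme Bgs1 softens the division defects caused by losing the ring anchor Pxl1, possibly by stabilising the enzyme. Both labels take part in the events they should merely record.

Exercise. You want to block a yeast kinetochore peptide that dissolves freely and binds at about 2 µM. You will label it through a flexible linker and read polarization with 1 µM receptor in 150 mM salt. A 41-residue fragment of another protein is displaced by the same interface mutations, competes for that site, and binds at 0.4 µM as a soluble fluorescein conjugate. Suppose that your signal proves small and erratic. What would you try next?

Solution. The plan borrows the bare peptide's good behaviour for a modified one. Once a sizeable chemical group is added, the molecule may associate differently, in ways that the original cannot predict. The dye is that group here. It can render a soluble peptide insoluble, although the mechanism need not resemble either case above. At best, only a third of the tracer would be bound. More receptor would not reliably cure insolubility, and would understate inhibitor potency.

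The earlier cases allow tagging afterwards or not at all, but polarization requires a fluorescent ligand throughout. Change which ligand carries the dye. Use the tighter fragment as tracer, check its solubility and Kd, and combine 0.1 µM with about 0.45 µM receptor. Your own peptide, now unlabelled, becomes the positive control. Titrate it to 40 µM and require a sigmoidal descent towards the polarization of free tracer.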